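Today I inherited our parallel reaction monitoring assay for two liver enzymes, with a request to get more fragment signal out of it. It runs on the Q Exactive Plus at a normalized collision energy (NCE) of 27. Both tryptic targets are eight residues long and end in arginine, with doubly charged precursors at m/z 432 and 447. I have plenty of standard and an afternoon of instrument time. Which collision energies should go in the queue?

I must start at a direct collision energy of 10, the instrument's minimum. Converting NCE 27 would put me near 21, but peptides like mine usually do best at 10-12, probably because they break so readily that extra energy destroys useful fragments. I will go up by 2 per injection, plotting fragment areas until they clearly drop. If they fall from the outset, I will record the maximum as being at the instrument limit. The evidence behind that range is thin, so each peptide's curve gets the final say.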